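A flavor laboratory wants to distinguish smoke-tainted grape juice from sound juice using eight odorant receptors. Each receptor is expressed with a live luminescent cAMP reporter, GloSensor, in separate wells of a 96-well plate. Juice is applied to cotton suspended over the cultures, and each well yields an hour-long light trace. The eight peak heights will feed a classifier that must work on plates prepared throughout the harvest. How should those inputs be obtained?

Begin with how a trace arises. For medium volume V, write the light output as

L(t, V) = B(t, V) + G(V) × A(t, V),

where B is unstimulated light, A is odorant-driven activation, and G is the culture's ability to convert activation into light.

Diffusion time scales with depth squared, so going from 50 to 20 µL should speed delivery about sixfold. With G constant, draining wells would look helpful. In practice, expect only around a third of the peak. Constant G is therefore an unsafe assumption. Drying, osmotic stress and loss of substrate may all lower it, though their contributions are unresolved.

Subtracting unstimulated wells of matching volume removes B but leaves G(V). Unequal volumes thus rescale the peaks, and the classifier can mistake pipetting for taint. Dividing by B is unreliable because dim wells inflate ratios.

It follows that V must be fixed at the bench. Use 50 µL throughout training and prediction, and take each input as the maximum of L − B. That volume is not a proven optimum, so check neighboring volumes in 10 µL steps before training.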